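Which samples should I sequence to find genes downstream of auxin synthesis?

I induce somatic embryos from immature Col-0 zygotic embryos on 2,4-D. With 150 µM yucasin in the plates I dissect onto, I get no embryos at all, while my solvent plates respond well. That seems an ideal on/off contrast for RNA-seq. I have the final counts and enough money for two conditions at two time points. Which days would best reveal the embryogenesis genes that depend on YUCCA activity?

The usual plan is to reuse the treatment with the cleanest phenotype, but yours may compare living tissue with dying tissue. Going straight from dissection onto yucasin can kill every explant. That would explain your zero, and your gene list would then mostly describe damage. Good solvent plates cannot exclude this, since they never met the inhibitor.

Establish a living contrast before paying for libraries.

1. Inspect any remaining plates or photographs. Did the treated explants grow, or were they bleached and arrested? If you cannot tell, treat the counts as inconclusive.
2. Dissect new bent-cotyledon embryos onto solid B5 containing 2% sucrose and 4.5 µM 2,4-D. Leave them for one day without yucasin. This is the change that matters most, because it lets them survive treatment.
3. On day 1, transfer them to that medium with 50, 100 or 150 µM yucasin. Transfer the controls too, matching DMSO at 0.1%.
4. Log survival and growth throughout, apart from embryo numbers.
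5. On day 14, move everything to half-strength MS with 1% sucrose and no 2,4-D. Count on day 21, and pick a dose that lowers yield while leaving explants alive. Your apparent complete block may turn out to be partial.
6. Check specificity with L-kynurenine and with IAA add-back, titrating both for 2,4-D cultures.
7. Image a WOX2 reporter on days 5–9 to choose harvest dates. Cotyledon signal normally emerges on days 6–7 and strengthens a day or two later. With delayed exposure to 150 µM yucasin, expect it to emerge and then fade.

I would harvest once at signal onset and once as the treatments diverge, using the same inhibitor-free first day for all sequenced material.

The lethality rests on one laboratory's observation, with no established dose range or mechanism. Adding a plate exposed from day 0 will show whether it happens in your hands.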